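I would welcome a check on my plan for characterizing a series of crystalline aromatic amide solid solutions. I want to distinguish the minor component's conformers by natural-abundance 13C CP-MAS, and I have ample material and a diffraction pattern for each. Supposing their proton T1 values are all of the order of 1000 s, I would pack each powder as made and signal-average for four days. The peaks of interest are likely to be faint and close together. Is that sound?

The repetition rate of CP-MAS is set by the proton T1, so shortening T1 buys scans in direct proportion. Your four days would give about 270 scans per sample, whereas faint, overlapping peaks can require tens of thousands. The plan is unlikely to answer your question.

You may be able to speed relaxation without dissolving anything. Dry ball-milling with copper(II) chloride can cut T1 by a factor of around a thousand with no structural change apparent in diffraction. This rests on limited evidence from benzamide:nicotinamide, in a polymorph that grinding itself produces. Your solids may gain less, and even stable forms can transform in a mill, so test each as follows.

First, set aside an untreated reference and two spare portions. Mix 1.6 mol% anhydrous CuCl2 into one portion, accepting that it will stay contaminated. Mill both, with no liquid, for 30 minutes at 30 Hz. Dispersed paramagnetic copper probably helps, but defects and disorder from milling may do much of the work, which is why you need both portions.

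Next, compare their powder patterns with the reference. Measure each proton T1, extending the delays far enough to catch material that still relaxes slowly. Record short carbon spectra and inspect linewidths, intensities and any extra peaks, since the spectral cost of treatment is not established.

For any portion you go on to use, recycle at 1.3 times its T1. If T1 reaches 1 s, about half a day gives over 30,000 scans. Verify conformer populations independently if your argument depends on them, because matching patterns do not rule out modest shifts or a small amorphous fraction.

Finally, decide sample by sample. Where the pattern changes or new peaks emerge, mill more gently or use untreated powder. Where both portions stay slow, change the loading or dopant, or accept long delays. Where milling alone is sufficient, omit copper. Where only the doped portion is fast and retains structure and resolution, adopt the copper treatment.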